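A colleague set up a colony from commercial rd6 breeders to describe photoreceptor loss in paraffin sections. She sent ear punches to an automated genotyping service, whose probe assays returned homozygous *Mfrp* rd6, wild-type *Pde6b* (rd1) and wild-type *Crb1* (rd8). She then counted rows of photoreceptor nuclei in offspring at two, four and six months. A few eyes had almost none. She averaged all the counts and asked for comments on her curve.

The curve may exaggerate rd6 degeneration. Commercial rd6 colonies can carry *Pde6b* rd10, whose homozygotes lose the outer nuclear layer by six weeks. An rd1 probe reads exon 7 and cannot exclude this exon 13 allele. She should Sanger sequence exon 13 for c.1678C>T in founders and sectioned mice, then rebuild the curve from noncarriers and breed only those. Optical coherence tomography of new litters at four and six weeks can flag severe thinning or detachment from untested mutations. Only one colony supports this concern, so her genotypes must decide.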